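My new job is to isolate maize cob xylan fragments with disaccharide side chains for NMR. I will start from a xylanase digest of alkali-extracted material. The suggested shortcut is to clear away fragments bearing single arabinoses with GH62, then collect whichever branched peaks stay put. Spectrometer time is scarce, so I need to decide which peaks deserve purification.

I could waste that time on ordinary arabinoses. Single ones on consecutive xyloses survive at least one GH62 in grass xylan fragments, yet a GH51 is known to remove them. Survival alone therefore cannot tell me that a side chain has two sugars. Since this varies from lab to lab, I will first see how our enzymes handle reference fragments with lone and adjacent arabinoses. Then I will give separate cob aliquots GH62, GH51 or no enzyme. Provided our GH51 clears both references, I will purify the branched peaks that survive both digests first.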